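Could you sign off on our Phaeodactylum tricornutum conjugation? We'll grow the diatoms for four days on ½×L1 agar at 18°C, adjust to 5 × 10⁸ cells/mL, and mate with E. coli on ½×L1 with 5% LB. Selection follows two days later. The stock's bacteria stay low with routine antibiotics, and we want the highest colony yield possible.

Your cells are raised in one environment and tested in another, and the effects of the first can linger. In the retina, earlier illumination can enlarge flash responses even after darkness is restored, probably by easing suppression in the circuit. Your growth plates could similarly influence the mating, whatever agar you mate on. For this diatom, plain plates lower the yield, and adjusting the density won't recover it.

Put 5% LB in the growth plates too, using 50 mL per litre. Over your four days, that roughly doubles the harvest, and equal numbers of cells give about twice the exconjugants. A physiological shift is suspected, and only one strain supports the advice, but low bacterial numbers are no obstacle. Check microscopically for overgrowth at harvest, then continue as written.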